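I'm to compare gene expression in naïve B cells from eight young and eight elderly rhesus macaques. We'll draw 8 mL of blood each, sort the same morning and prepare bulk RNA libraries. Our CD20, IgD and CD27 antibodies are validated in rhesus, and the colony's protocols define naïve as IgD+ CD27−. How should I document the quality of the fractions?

Cross-reactivity is the obvious worry with monkeys, but these antibodies are already validated.

What bothers me more is that I'm inferring a cell's history from its surface. Any experienced cell wearing the same markers gets collected too, and if one group has more of them, a difference in mixture reads as a change within cells. Should old animals carry more CD27-negative memory cells, I'd report that naïve cells become memory-like with age.

For macaques this is only a suspicion, and even human results vary between labs. The human gate can hold about 30% memory cells when drawn computationally on sequencing-based protein measurements (CITE-seq), depending on disease. Fluorescence sorts look much cleaner, for unknown reasons.

Rerunning the sorted cells with the same antibodies won't establish identity, then. I'll reconstruct receptors from each animal's RNA reads, using a good rhesus germline reference, and compare isotypes and mutations per sequence between ages. Naïve cells should be IgM/IgD and essentially unmutated. Only if memory cells turn up will I pilot tighter CD20, CD21 and CD24 gates, which cost cells, have only computational support in humans, and don't remove the disease bias there. Any imbalance between ages goes into a sensitivity analysis.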